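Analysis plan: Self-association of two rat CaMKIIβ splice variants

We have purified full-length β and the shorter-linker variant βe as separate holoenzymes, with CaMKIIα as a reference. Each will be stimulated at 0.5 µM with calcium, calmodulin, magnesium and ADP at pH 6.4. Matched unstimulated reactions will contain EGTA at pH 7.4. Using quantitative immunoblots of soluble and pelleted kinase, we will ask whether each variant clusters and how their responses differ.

The primary outcome will be induced pelleting at 100,000 × g. The customary 16,000 × g collects α clusters but misses most β clusters, so it could make both variants appear unresponsive.

All stocks will be pre-cleared (100,000 × g, 45 min, 4 °C) to remove existing aggregates. After 5 min of incubation at room temperature, equal volumes of stimulated and unstimulated reactions will be centrifuged (100,000 × g, 30 min, 4 °C). We will divide pellet signal by the sum of pellet and supernatant signals, reporting both conditions and their ratio. The unstimulated value defines background, including sedimented free holoenzyme. If most unstimulated kinase pellets, we will re-examine the stock and test a briefer run.

Duplicate reactions at 16,000 × g will provide a secondary outcome, with α as the positive control. A response at both forces will be read as large clusters, and one confined to high speed as probably smaller or less dense clusters. This interpretation is indirect, since size will not be measured. No variant will be declared negative from low-speed data alone.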